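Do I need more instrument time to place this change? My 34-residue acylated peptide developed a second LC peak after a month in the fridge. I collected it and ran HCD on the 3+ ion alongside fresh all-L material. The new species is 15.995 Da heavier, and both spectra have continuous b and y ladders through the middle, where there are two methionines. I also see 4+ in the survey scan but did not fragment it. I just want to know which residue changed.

Your 3+ spectra should be enough. Precursor choice becomes a particular concern when the new peak is an epimer with the same mass as the parent. Locating a central D-residue then depends on a gain in normalised y²⁺ intensity, which can appear from 4+ and be absent from 3+ however good the coverage.

Your species has gained 15.995 Da, the mass of one oxygen atom. That travels with the fragments containing the modified residue, so ordinary modification mapping applies.

Match the b and y ions within 10 ppm, allowing the oxygen on either methionine. Concentrate on cleavages between the two. If the oxygen is on the methionine nearer the N-terminus, those b ions will be shifted and their complementary y ions will not. The reverse pattern puts it on the other methionine. Remember that the shift is about 7.997 in m/z for doubly charged fragments. A neutral loss of about 64 Da from shifted ions supports methionine sulfoxide.

If both patterns appear, your fraction probably contains both oxidation products. Otherwise, report the residue where the shift begins.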